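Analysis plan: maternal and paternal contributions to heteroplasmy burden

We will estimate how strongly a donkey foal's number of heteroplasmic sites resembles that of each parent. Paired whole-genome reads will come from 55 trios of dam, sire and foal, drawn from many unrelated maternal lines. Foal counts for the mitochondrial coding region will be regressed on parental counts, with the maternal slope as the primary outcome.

Rationale. Counts will be taken against a reference from each animal's own mitochondrial clade. Donkey reads show far more mixed sites on the other clade's reference, even at high depth with stringent filters. Because a foal shares its dam's clade, a single reference would inflate both counts in some families and neither in others, creating resemblance that we would mistake for inherited heteroplasmy.

Clade assignment. Reads will first be aligned to NC_001788. We will remove duplicates and quality-failed reads and retain properly paired primary alignments with mapping quality above 30. Consensuses requiring base quality of at least 20 and depth of at least 5 will be placed on a coding-region tree.

Measurement. Clade A animals will be realigned to MK982180 with the same settings, while Clade B animals remain on NC_001788. This largely removes the artificial gap between clades. A site will count when its minor-base frequency reaches 0.15.

Inference. No trio will be excluded on its first-pass counts. Sample screening and both parental regressions will use only the clade-matched counts.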